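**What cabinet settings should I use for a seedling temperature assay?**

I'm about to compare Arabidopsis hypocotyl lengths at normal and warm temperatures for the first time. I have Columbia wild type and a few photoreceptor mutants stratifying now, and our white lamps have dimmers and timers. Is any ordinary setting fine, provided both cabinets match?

**Best answer:** Matching isn't enough, because intensity, day length and schedule interact. Without long nights, seedlings warmed from germination respond strongly near 10 μmol m⁻² s⁻¹ but hardly at 100. To use 100, give everyone four days at 21 °C, then shift half to 27 °C for another four. Although cry1 outresponds wild type in the weak setup, its percent increase is smaller in both strong ones. With 8-hour days, wild type can roughly triple even at 150 without pre-growth. These settings aren't widely validated, so try both genotypes at several intensities first.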